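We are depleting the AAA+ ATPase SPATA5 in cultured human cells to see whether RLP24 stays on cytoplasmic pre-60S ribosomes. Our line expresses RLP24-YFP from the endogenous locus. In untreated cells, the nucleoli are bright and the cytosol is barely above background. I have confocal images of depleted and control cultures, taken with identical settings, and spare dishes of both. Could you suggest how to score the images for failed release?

Score the rise in cytosolic RLP24-YFP using the images you have.

A tagged substrate can mislead when it is already abundant in the cytosol, as RPL24C-YFP is in Arabidopsis roots. Fluorescence counts free and bound molecules together, so a shrinking free pool can hide a growing bound one. Your untreated cells have an almost dark cytosol, which means that protein stranded there should stand out. The substrate is an appropriate reporter.

Outline the cytosol and nucleus of each cell, and measure background in a cell-free area. Subtract that background from the mean cytosolic intensity, then compare depleted and control cultures. Judge the increase against the variation among independent controls. You can also report (cytosol − background)/(nucleus − background), but keep the cytosolic value beside it, because nuclear dimming alone raises the ratio.

A cytosolic increase supports failed release. To establish that the protein is on particles, run cytosolic extracts from the spare dishes on sucrose gradients and check for RLP24 enrichment in the 60S fractions.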